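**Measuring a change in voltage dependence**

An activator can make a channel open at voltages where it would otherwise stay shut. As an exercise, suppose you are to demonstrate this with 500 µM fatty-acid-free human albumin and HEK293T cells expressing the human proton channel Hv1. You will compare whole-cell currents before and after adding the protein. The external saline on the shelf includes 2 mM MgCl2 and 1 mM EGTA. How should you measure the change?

Begin by making a different saline: 100 mM HEPES, 100 mM NaCl and 10 mM glucose, pH 7.5. In these cells, the metal chelator EGTA itself displaces human Hv1 activation by around −40 mV, and albumin then appears inactive. EDTA displaces it equally far, so omit both.

Record voltage steps before and during albumin. Divide each current by its driving force, the step voltage minus the reversal potential, and fit Boltzmann curves to the resulting conductances. Expect albumin to lower the midpoint by roughly 40 mV, and report the difference measured in this chelator-free saline.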